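Anyone extracting RNA from sputum would naturally assume that the DNA-removal column removes the DNA. Yet bacterial DNA comes through, probably because tough bacteria survive a buffer meant for human cells. Break them with beads first, and the column can do its job. In general, surviving a treatment may only mean having been shut away from it.

Now take that thought into the animal house.

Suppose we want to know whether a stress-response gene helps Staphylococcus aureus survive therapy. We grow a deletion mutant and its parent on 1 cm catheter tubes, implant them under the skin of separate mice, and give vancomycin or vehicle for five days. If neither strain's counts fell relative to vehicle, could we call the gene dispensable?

Again, the target has a shelter. The drug is our column, and the tube, plugged with host tissue and immune cells and lacking any flow, is our unbroken bacterial wall. Vancomycin probably reaches the interior poorly. Even a very sensitive mutant could survive there, be recovered by sonication, and persuade us to discard an important gene.

Notice one difference, though. We can't open things up at extraction, because by then the dosing is over. We have to split each tube lengthwise before inoculation, then implant it with the opened lumen facing down against the underlying tissue. Do that for both strains and their vehicle controls. Confirm in a pilot that vancomycin lowers the parent's counts on these opened pieces, and only then compare the two log reductions.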